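An unchanged early growth rate might persuade you that an additive leaves bacteria unharmed. Yet their heat output can show a strong disturbance in a later phase. Even within one rate, a higher maximum speed can offset poorer nutrient affinity. Any summary can conceal components that behave differently.

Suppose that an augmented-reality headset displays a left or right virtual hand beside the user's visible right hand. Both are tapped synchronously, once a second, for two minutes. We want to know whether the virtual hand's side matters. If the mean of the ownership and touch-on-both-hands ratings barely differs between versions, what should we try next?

The cases share a logic, though not a mechanism.

| Bacteria | Headset |
|---|---|
| Single growth rate | Mean rating |
| Disturbed phase or parameter | Ownership |
| Seemingly normal early growth | Double touch |

Here we expect dilution, with no need for opposing changes. A flat mean could wrongly suggest that either hand serves equally well.

With rubber hands, the wrong side reduces ownership but can leave double touch nearly intact. For virtual hands this is a suspicion, so plot the ratings separately before altering the display. If it holds, ownership should fall while touch stays high. Confirm that in fresh participants, with ownership alone as the declared primary outcome, and test each person's ownership difference minus their touch difference against zero.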